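One form of the IL-13 receptor has a shortened tail. It still switches on the signalling protein STAT6 within minutes, but damps the responses that should follow. Donors rich in it can rank highly on the quick assay although their B cells do little the next day.

Then there are pancreatic progenitors grown from stem cells. They can display both accepted markers and go on to make very few insulin-producing cells, possibly through a drift towards intestinal identity. Protocols have to be judged on what they finally yield.

In both, a real achievement is mistaken for a later, harder one.

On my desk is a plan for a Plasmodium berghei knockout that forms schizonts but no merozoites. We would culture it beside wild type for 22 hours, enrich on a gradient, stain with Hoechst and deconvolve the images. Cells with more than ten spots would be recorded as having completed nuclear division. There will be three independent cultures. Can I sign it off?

Here too, completion is being inferred from a prerequisite, which will look fine even if the next step collapses. Chromosome segregation is my STAT6 signal or progenitor stain, and a divided nucleus is the outcome left unmeasured. Since segregation happens inside an intact envelope, these foci may be chromosome sets in undivided nuclei. We might call this a pure segmentation defect when the final division has failed too. Deconvolution won't reveal an unstained envelope.

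I'll ask for Giemsa smears every two hours until after wild type matures, with nuclei counted separately from Hoechst foci at the same late point, and DNA content measured by flow cytometry. The stains should roughly agree in segmented controls. If only the last division fails, I'd expect up to about two foci per Giemsa nucleus. Unlike final cell yield, Giemsa isn't decisive, so we'll report both counts and image the envelope before writing "completed".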